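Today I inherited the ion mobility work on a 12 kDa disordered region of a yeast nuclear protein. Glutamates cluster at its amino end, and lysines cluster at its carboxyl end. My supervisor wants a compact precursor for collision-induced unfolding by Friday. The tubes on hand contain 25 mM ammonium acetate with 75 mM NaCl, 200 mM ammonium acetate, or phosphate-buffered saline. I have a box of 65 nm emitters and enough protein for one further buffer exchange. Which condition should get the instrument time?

My priority is to get the ionic strength down, so the remaining exchange goes into 20 mM ammonium acetate with nothing added. Using I = ½Σcᵢzᵢ², with concentration c and charge z for each ion, the first tube is at 100 mM, the second is at 200 mM, and the saline lies between them. The sodium-free tube looked safest, but volatile ions screen charges as well.

I will draw a proper charge map to confirm that the two ends can attract. If they do, all three existing solutions should loosen the chain and push its ions towards higher charge and greater size. Sodium's reputation for compacting folded proteins is no help, because expansion in solution would outweigh the adducts.

I must not rank the saline by that number alone, since buffer chemistry has its own effect. Phosphate may expand the chain only modestly, and Tris-HCl might compact it, so each would need a separate test.

At the instrument, I will use the same emitter size and mild source conditions for every replicate and record mobility across the whole envelope. Each charge state's cross section profile gets an area of one and is then multiplied by its fractional intensity. Adding the profiles gives me a mean and a compact fraction that capture movement between states, which any single state would miss. My precursor will be a plentiful, low-charge ion that measures as compact.

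For controls, I expect little size difference between sodium adducts of one charge state, and no salt-driven growth in a folded protein near 12 kDa. I probably lack material for NMR diffusion, but coarse-grained simulations could check the direction.

I am extrapolating from one protein, without evidence on unfolding curves. An opposite trend would make me look for folding, like-charge repulsion or specific metal binding. Either way, the ions are kinetically trapped, so I will claim only relative population shifts.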